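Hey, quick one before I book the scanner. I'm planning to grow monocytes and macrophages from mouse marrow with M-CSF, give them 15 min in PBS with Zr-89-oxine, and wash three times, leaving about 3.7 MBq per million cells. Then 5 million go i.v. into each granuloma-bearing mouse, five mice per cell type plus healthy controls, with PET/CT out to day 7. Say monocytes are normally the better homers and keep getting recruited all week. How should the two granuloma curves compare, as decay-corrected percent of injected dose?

The number I'd check first is your activity per cell. At 3.7 Bq each and a 78-hour half-life, every cell hosts about a million decays over the week. Assuming roughly a keV deposited locally per decay in a nanogram cell, that's tens of grays in the first day and a couple of hundred by day 7. Losing division alone would matter little for homing, but this dose threatens survival and migration. Monocytes are also more radiosensitive than mature macrophages, so the damage should fall hardest on your better homers, even if viability looks good after washing.

Dying cells will send label to liver and spleen, with released zirconium going to bone. Continued recruitment won't rescue the curve, because the host's new monocytes are unlabelled.

So I'd expect the monocyte curve to flatten early, perhaps after a brief lead, and end up near or even below a low macrophage curve. It won't reliably show their normal advantage, and decay correction can't fix that.

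Before booking, drop about a hundredfold, to around 37 kBq per million, and compare survival, label retention and chemotaxis with unlabelled cells over several days. That gives about 185 kBq per mouse, so check sensitivity with a phantom and allow longer scans.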